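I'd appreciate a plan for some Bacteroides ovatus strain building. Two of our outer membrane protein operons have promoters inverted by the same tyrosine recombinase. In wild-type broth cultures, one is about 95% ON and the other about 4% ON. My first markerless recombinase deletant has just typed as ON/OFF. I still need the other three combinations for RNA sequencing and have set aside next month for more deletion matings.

Use the deletant you have, and lend it the recombinase on a replicating shuttle plasmid. Fresh deletions would capture ON/OFF about nine times in ten, whereas plasmid expression can loosen that preference.

Mate the construct in and keep selecting until orientation PCR shows plenty of each promoter in both directions. Don't skip this check, as support comes from just one recombinase. Next, passage parallel cultures without drug and patch for sensitivity. Confirm that the plasmid is gone, type both promoters, and bank independent isolates of your three missing combinations.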